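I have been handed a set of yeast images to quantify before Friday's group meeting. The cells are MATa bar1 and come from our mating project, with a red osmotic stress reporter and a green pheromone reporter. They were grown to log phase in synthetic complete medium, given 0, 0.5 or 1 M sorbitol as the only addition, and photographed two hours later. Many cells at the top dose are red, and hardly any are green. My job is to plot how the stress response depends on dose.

What stands out is that these cells never received alpha factor, although they carry a mating reporter. With high-dose pheromone present, 1 M sorbitol can kill about a third of cells, and the dead ones can glow red. In that case I would want KCl instead, along with a viability stain. Sorbitol alone is normally well tolerated, and red without green is exactly what it should produce. I will keep these images, subtract background, and plot red intensity per cell against dose as usual.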